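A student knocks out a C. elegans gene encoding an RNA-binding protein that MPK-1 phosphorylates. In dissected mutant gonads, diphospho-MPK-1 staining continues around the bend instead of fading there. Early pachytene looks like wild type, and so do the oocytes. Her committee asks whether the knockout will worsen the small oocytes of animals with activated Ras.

**Should she predict worsening?**

No. Those small oocytes are attributed to premature activation in early pachytene. Suppression deserves consideration, since losing another ERK substrate, RSKN-1, adds loop staining while suppressing activated Ras and enhancing weak mpk-1.

**Which experiment decides?**

She should compare oocyte sizes in activated let-60 and weak mpk-1 animals, each with and without her knockout. Rescue of let-60 plus worsening of mpk-1 means the knockout lowers this output.

**Would lip-1 mutants provide a dependable high-signaling control?**

No. Their direction is disputed, so she must first test her own region and output.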